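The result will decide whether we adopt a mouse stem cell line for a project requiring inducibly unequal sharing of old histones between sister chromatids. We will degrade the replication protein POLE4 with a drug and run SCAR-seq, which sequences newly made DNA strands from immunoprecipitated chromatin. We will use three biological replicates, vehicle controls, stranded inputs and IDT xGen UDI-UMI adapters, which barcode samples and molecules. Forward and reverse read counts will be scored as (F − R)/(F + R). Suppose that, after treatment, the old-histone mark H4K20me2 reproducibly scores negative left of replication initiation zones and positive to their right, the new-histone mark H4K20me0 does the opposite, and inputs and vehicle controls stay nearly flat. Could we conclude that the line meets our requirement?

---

A score that changes sign across initiation zones means that a mark follows one replication strand, but unequal DNA recovery could do that too. Losing POLE4 might slow leading-strand synthesis or alter labeling, leaving one daughter overrepresented. That would skew the inputs and push both marks the same way, however. We would have flat inputs and opposing marks, so recovery bias cannot explain the result. Flat vehicle controls also argue against leaky degradation or a permanently asymmetric clone.

Could methylation differ between sisters while the histones themselves are shared equally? Faster conversion of H4K20me0 to H4K20me2 on one sister would give mirrored profiles. But new H4 stays largely unmethylated at this residue until G2 and mitosis, so on freshly replicated DNA the marks should still report histone age.

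The direction deserves more thought. To the right of an initiation zone, forks move rightward, and the new leading strand grows 5′ to 3′ in that direction, making it the forward strand. Positive H4K20me2 scores there nominally put old histones on the leading strand. Yet POLE4 helps deliver old histones to that strand, so its loss should favor the lagging one. Either the biology is unexpected or our strand labels are reversed, which could arise from adapter orientation, the read used to assign strand, or the processing. Swapping F and R multiplies every score by minus one. It leaves zero at zero and opposing marks opposed, so it could misidentify the favored sister but could neither create nor erase the asymmetry. Our requirement does not specify which sister is favored.

We could therefore conclude, with high confidence, that the line gives inducibly unequal sharing of old histones, and adopt it. The remaining risk is naming the wrong strand, so before describing the bias as leading or lagging, we should check orientation with a sample of known strandedness taken through the same adapters and analysis.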